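In agroinfiltrated Nicotiana benthamiana leaves, a cytosolic poly-3-hydroxybutyrate (PHB) pathway can give no detectable polymer on days 3–5, when reporter expression peaks. Harvesting then can make a working construct look inactive. The evidence for this early blank is thin, with no known detection limit.

Re-infiltrate the same leaves on day 5 with an identical Agrobacterium mixture, and harvest on day 13. This gives quantifiable PHB, at the cost of eight days and a second infiltration. The polymer may simply accumulate slowly, or the second infiltration may transform more cells or renew the enzyme supply, so keep both steps. Treat pathway-free controls identically and watch for damage, since the effect on leaf health isn't established. Do not reject a construct for a blank day-13 immunoblot, because enzymes can be undetectable under conditions that yield PHB.

A workable setup uses mature leaves of four- to five-week-old plants, with pathway, P19 and any condensate-scaffold strains mixed equally at the same OD600, either 0.5 or 1.0. For a workable assay, extract 20–250 mg of tissue once in 4 mL methanol and twice in 4 mL ethanol, each for one hour at 55 °C. Heat the residue for four hours at 100 °C with 500 μL chloroform, 1.7 mL ethanol, 0.2 mL HCl and 2 μL methyl 3-hydroxyvalerate as internal standard. Add 4 mL of 0.9 M NaCl, silylate 25 μL of the lower phase, and monitor m/z 189 for PHB and 203 for the internal standard by GC-MS, calibrating with pure PHB.

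The schedule works for a polycistron of SYNZIP2-tagged Ralstonia eutropha enzymes, whether they are free in the cytosol or recruited to synthetic condensates. The timing may well change with construct output and assay sensitivity. In general, a stable product can peak later than the enzymes that make it, so an early blank does not prove a pathway inactive. With a similar system, sample on day 5 and keep spare leaves until about day 13, re-infiltrating some.

To see whether you can simplify the schedule, assay a reference construct on day 5, then on day 13 with and without re-infiltration. Drop the second infiltration if both late groups yield similarly. If everything is blank, use a PHB-spiked leaf sample to decide whether to troubleshoot the assay or the construct.

Days 3–5 remain right for imaging reporters after one infiltration. Day 5 also suffices to show activity when the product is already above background, as with citramalate, a soluble one-enzyme product. Harvest early if your product is quantifiable by then, your leaves are dying or your time course shows a later decline. Otherwise, re-infiltrate and wait until day 13 before judging a cytosolic PHB construct.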